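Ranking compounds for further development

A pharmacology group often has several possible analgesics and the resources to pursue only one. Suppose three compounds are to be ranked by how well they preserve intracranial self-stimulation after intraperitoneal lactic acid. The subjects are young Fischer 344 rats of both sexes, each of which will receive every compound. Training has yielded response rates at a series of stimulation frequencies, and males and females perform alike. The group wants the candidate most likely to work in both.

A useful ranking depends chiefly on giving each sex a comparable challenge from which it can recover. Females of this strain may need only about a third of the male acid concentration, whatever their baselines. Weak acid for all gives males an easier test, so a poor compound can look male-specific. Strong acid for all endangers females and their later data, because one 5.4% injection can nearly extinguish responding and leave it impaired two weeks afterward.

1. Fit sigmoid curves to obtain each rat's maximal rate (Rmax) and the frequency giving half that rate (EF50). Both must stay within 15% of their means over five sessions.
2. Try ascending concentrations at 1 ml/kg in a few animals of each sex. Anticipate moderate to severe depression around 1.8% in females and 5.4% in males. Withhold 5.4% from females.
3. For each session, compute Rmax before minus Rmax after, and log EF50 after minus log EF50 before. Positive values mean depression. Inspect both, since female Rmax can fall without an EF50 shift.
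4. Adopt the concentrations that reduce Rmax partially and to a similar degree.
5. Before every retest, confirm that the animal has regained its original baseline. Within-session subtraction hides persistent depression.
6. Counterbalance compounds and vehicle. Verify reversibility with ketoprofen, 3 mg/kg subcutaneously 30 minutes before acid, which should mainly restore Rmax.
7. Rank compounds within each sex, because sex and concentration are now confounded. State the concentration beside each efficacy estimate, and favor a candidate that performs well in both rankings.

These starting values come from one laboratory, and results from others are mixed, so treat the pilot as a check on whether they apply. The lasting impairment is thinly documented, with unknown cause and duration. Matching behavior also does not prove equal pain or inflammation. Recalibrate for any other strain, age, or behavior without assuming the same ratio.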